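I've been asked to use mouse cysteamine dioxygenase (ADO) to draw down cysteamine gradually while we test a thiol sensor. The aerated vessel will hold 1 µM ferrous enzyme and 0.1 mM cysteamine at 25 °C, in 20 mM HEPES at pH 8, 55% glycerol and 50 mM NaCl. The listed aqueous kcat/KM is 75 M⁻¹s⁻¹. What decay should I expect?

I'd be borrowing a constant from water for a mixture in which one supposedly passive component dwarfs the reactants. At that excess, interactions too weak to notice ordinarily can change a protein's behaviour. I remember that a detergent used just to dissolve a heme protein can cost the iron one of its sulfur contacts, possibly by parting subunits.

Here the abundant component is glycerol. From viscosity I'd have guessed at slowing, but the direction has to be looked up, and mouse ADO speeds up. The listed constant predicts a half-life near 150 minutes, so I could blame a perfectly good sensor when its signal falls much sooner.

At 55%, glycerol raises kcat/KM about sevenfold, to 520 M⁻¹s⁻¹, apparently by getting cysteamine to bind iron through its amine as well as its thiolate. We're well below KM, so the half-life is 0.693/((kcat/KM)[E]), or about 22 minutes.

I'll plan on that, count the enzyme stock's glycerol toward the 55%, and keep aerating gently because oxygen transfer will be slow. Sucrose and PEG-200 inhibit, so neither can stand in. Before judging the sensor, I'll measure hypotaurine formation in 0, 40 and 55% glycerol with enzyme-free controls, then hold glycerol fixed for every sensor run.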